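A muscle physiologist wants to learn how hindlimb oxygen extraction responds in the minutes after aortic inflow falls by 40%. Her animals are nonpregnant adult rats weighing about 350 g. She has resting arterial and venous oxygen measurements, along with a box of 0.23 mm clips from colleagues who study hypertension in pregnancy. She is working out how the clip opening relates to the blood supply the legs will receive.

Flow past a clip arises from a pressure difference acting across two resistances in series. With downstream resistance R and clip resistance C, flow changes from P/R to P/(R + C), assuming P and R initially hold steady. The fraction lost is therefore C/(R + C).

Losing 40% requires C to be two-thirds of R. However, C climbs steeply as the opening shrinks. In pregnant rats of similar weight, expect 0.23 mm to remove around 85% of flow immediately. The familiar 40% label cannot supply her setting, because pressure and later tissue perfusion are different measurements.

Since neither resistance is known, she must find the gap empirically. She should begin around 0.43 mm, an older estimate that may not suit nonpregnant animals. With a transit-time probe between the infrarenal clip site and the iliac bifurcation, she records ten minutes unclipped and five clipped under stable anesthesia. Each pilot rat's percentage loss is 100 × (1 − clipped flow / unclipped flow). Excessive loss calls for a slightly wider gap, and insufficient loss for a slightly tighter one.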